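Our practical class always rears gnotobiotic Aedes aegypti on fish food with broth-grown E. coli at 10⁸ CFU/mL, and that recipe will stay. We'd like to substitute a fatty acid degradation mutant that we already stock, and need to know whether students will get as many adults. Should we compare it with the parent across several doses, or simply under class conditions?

**Best answer:** You're adding plenty of material grown elsewhere, which can bring along something assumed absent. An enzyme purified from bacteria, for example, can seem naturally slow to start because it still holds a bacterial inhibitor.

With larvae, a heavy inoculum probably brings ready-made nutrients, so a mutant can match its parent at 10⁸ CFU/mL yet fall short at 10³. That misleads anyone asking what the pathway contributes. For it to mislead you, though, your conclusion would have to reach beyond the tested conditions, and your recipe is fixed. Any nutritional help in the test will also be there in class.

Use class conditions. A high-dose test is enough to establish whether a strain works at that dose. Compare mutant and parent at 10⁸ CFU/mL with equal food, score adults for 14 days, and switch if the yield meets your needs.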